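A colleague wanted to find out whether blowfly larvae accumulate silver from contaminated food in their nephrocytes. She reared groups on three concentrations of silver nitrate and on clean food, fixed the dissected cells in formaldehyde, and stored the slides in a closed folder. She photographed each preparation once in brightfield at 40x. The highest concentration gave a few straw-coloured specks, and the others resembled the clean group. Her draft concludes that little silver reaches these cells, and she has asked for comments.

The conclusion is premature, because these pictures may miss inclusions that are present. In fixed Drosophila garland cells, silver deposits can stay yellowish until a short ultraviolet exposure turns them permanently brown, probably through reduction to metallic silver. Her slides never received that exposure, and the straw colour suggests they could benefit. The effect is a qualitative observation that cannot be assumed for blowflies, so she should begin with a test.

1. Record any fluorescent labels first, using equal exposures, because the treatment can bleach them.
2. Warm up the mercury lamp and focus on a spare high-concentration preparation in brightfield at 40x.
3. Photograph it, illuminate it through the DAPI cube, and photograph it again after totals of 5, 10, 20 and 40 seconds. If it browns, adopt the shortest time beyond which nothing changes. About 10 seconds has served for Drosophila with a 100 W lamp.
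4. Give the clean-food cells that dose. They should show no brown granules, and any that appear cannot be attributed to the added silver.
5. Choose camera settings on a darkened, silver-fed specimen and lock them.
6. Find each remaining cluster in brightfield, since searching by fluorescence adds an uncontrolled dose. Expose it for the chosen time, however blank it looks. Keep the objective, attenuation and field diaphragm unchanged, and avoid overlapping fields.
7. Close the shutter, photograph several brightfield planes and merge them, because granules lie at different depths.

Equal exposure of all four groups matters most. Treating only the promising slides could create an apparent concentration effect by itself.

She can then report which groups contain visible inclusions, though she should not convert darkness into an amount of silver. If the spare never darkens, the method has not helped in this tissue, and elemental analysis would be a better test of accumulation.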